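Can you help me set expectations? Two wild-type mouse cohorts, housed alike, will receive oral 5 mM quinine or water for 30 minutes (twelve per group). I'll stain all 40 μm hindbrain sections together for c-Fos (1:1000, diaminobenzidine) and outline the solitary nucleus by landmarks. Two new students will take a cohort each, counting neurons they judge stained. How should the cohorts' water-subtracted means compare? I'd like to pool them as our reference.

Similar mice, the same stimulus and a shared staining run should give similar underlying responses, with more c-Fos after quinine than after water. The difficulty is in the counting. Diaminobenzidine-stained nuclei range continuously from barely tinted to nearly black, and two beginners deciding for themselves what is positive can set very different cutoffs. Because each student takes one cohort, any difference between students will be indistinguishable from a difference between cohorts.

Subtracting the water mean helps only if a student adds the same number of cells to both groups. Quinine recruits many additional nuclei across a range of intensities, so a strict counter also misses part of the response itself. As an illustration, one student might count 100 cells with quinine and 40 with water, while another counts 60 and 24 in the same tissue. Their responses would be 60 and 36. Twelve mice per group will not average that bias away.

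Before counting, fix an intensity threshold relative to background and a size criterion, or use one automated rule. Code the slides, give each student equal shares of both cohorts and treatments, and have both score a common subset to check agreement.

As planned, the water-subtracted means could differ substantially, in either direction, even with identical biology. Pool them as your reference only after they have been scored to a common standard, when they should agree within sampling error.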